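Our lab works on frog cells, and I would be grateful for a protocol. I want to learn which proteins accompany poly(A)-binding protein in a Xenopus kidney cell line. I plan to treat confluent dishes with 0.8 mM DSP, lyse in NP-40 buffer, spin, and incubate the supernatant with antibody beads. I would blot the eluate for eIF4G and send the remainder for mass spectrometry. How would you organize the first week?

A partner signal in this experiment arises only when a complex leaves the cell, stays in solution through the spin and binds the beads. Anything that sediments is discarded before the antibody meets it.

In a cultured human cell line, 0.5–1 mM DSP sends most of an N-terminal fragment of the RNA-binding protein FMRP into the pellet, and endogenous FMRP shifts similarly. Whether your frog protein does so is unsettled, so treat it as a possibility and locate the bait before paying for mass spectrometry.

1. Wash three matched dishes. Give them no DSP, 10 µM DSP or 0.8 mM DSP in PBS for 30 minutes at room temperature.
2. Quench for 15 minutes with 20 mM Tris, pH 7.5.
3. Lyse in ice-cold 25 mM Tris-HCl, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol with protease inhibitors.
4. Spin and keep both fractions. Heat them in reducing SDS sample buffer and blot equal proportions for poly(A)-binding protein. The pellet lanes matter most, because a faint supernatant band alone cannot tell you where the protein went.
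5. Choose the dose. Keep 0.8 mM if the bait stays soluble there. If DSP moves it into the pellet, titrate down over 0.5–100 µM. If it pellets even without DSP, change the lysis conditions.
6. Run pull-downs at the chosen dose and without DSP, and compare eIF4G recovery. A dose that preserves solubility does not necessarily capture extra partners. If recovery is no better, try an intermediate dose or leave DSP out.

Begin the week with the three-dish blot, and prepare crosslinked samples for mass spectrometry only at a dose that leaves the bait in the supernatant and improves eIF4G recovery.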